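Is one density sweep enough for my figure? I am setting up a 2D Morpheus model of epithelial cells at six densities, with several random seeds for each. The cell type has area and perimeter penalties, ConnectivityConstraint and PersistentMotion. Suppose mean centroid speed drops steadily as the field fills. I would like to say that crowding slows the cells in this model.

Best answer: The usual approach is to read the trend straight from one sweep, which can mislead when 2D PersistentMotion cells are not required to stay connected. Those cells get faster with density, and enforcing connectivity reverses the trend, so their speed-up calls for a second sweep. Your cell type already includes ConnectivityConstraint, however, and a slowdown is just what to expect from it. One sweep is enough. Plot mean speed with the spread across seeds, list the plugins in your methods, and state that crowding slows the cells in your model.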